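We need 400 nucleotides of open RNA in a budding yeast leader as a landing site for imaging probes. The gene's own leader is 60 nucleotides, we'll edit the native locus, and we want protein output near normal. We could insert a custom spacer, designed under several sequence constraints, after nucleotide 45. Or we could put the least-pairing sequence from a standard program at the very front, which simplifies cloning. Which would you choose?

You are adding a large amount of filler, and in one option its only qualification is a good score on one test. Pushing that score narrows the range of patterns used, and weak effects of the favoured ones can add up over a long stretch.

RNA selected only to stay open can be rich in short cytosine-rich motifs linked to translational repression in yeast. Four hundred nucleotides leaves room for many, and placing them first also replaces the region where the initiation complex lands. You would probably lose protein unnecessarily, and might decide that any probe site this long is unusable.

I'd choose the internal spacer, because some of what looks like the price of length is probably the price of accumulated motifs. Make exclusion of known repressive motifs and upstream start codons explicit constraints, covering both junctions. Banning adjacent cytosines removes the two implicated motifs, though that shortcut is untested. Leave the first 45 nucleotides and start codon context intact. A loss of around twofold may remain, and your gene may differ from the reporter behind that estimate, so compare protein per mRNA with the unedited strain before imaging.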